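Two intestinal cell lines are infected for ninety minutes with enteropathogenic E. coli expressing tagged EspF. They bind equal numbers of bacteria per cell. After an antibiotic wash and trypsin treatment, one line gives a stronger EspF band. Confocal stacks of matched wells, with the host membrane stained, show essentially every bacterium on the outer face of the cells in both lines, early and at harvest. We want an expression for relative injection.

The natural first move is to divide one line's loading-corrected band by the other's. To see whether that works, consider where the signal comes from.

Let E and I be the external and internal bacteria per cell. Each external bacterium injects an average amount a, and each internal bacterium contains or secretes an amount b. Trypsin spares both contributions, so the signal per cell is

S = aE + bI.

Equal binding does not fix I. When one line engulfs severalfold more bacteria, the second term can strengthen its band with no change in injection, and the two populations must be counted separately.

Here, the confocal stacks already place the bacteria outside both lines at both times. With I effectively zero, the expression becomes S = aE. Since E is equal between lines,

S₁/S₂ = a₁/a₂.

The ordinary ratio is therefore the right one. Quantify EspF within the linear range, correct for cell equivalents loaded, and calculate the ratio for each independent infection. Report the average and its uncertainty as an estimate of relative injection.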